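It is easy to read a dark fibroblast as a resting one. In newly infarcted mouse hearts, however, a reporter for the activation protein αSMA misses most cells containing that protein, probably through a lag. Comparisons of bright and dark cells are diluted. Convincing signal in some cells says little about the remainder.

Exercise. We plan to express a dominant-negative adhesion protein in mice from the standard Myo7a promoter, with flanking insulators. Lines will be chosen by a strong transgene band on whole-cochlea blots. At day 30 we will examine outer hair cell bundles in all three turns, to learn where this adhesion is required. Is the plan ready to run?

Solution. A pooled signal is being used to vouch for every cell, although unaffected members keep functioning and conceal the effect. Inner hair cells will supply a convincing band, like the bright fibroblasts. Basal outer hair cells will escape, and their normal bundles will suggest that they don't need the adhesion.

The construct must change. This promoter captures only the canonical isoform: strong in inner hair cells, weak in apical outer hair cells, essentially off in basal ones, whose MYO7A probably starts at another site. Unlike the heart's gap, this one persists, and insulators are unlikely to help. Use CAG, a loxP-flanked stop, the coding sequence and polyA, with Atoh1-Cre. At day 30, score expression by hair cell type and turn, relative to MYO6.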